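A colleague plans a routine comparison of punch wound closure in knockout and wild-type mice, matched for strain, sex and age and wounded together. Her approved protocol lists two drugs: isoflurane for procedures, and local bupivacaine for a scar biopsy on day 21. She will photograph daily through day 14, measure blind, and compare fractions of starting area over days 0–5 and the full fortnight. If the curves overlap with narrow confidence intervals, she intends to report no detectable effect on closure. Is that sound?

Yes, that reading is sound. The item worth a reviewer's attention is the bupivacaine. Injected at the site before wounding, it slows early closure in adult male 129 mice and can conceal the delay caused by losing transglutaminase 2. Findings vary between laboratories, which is why people who dose at wounding should check the drug against saline and compare their genotypes without it.

Her mice, however, first receive it on day 21, a week after the last photograph. Whether it acts through inflammation, tissue toxicity or nerves, it cannot alter areas that have already been recorded. Her closure curves are a comparison without bupivacaine as they stand.

The rest of the design supports her interpretation. The groups are matched and concurrent, the measurements are blind, and each wound is scaled to its own starting size. She also examines the first five days separately, so a brief delay will not be diluted by the later readings.

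She should run the protocol as written and report tightly overlapping curves as no detectable effect of the knockout on closure in this model.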